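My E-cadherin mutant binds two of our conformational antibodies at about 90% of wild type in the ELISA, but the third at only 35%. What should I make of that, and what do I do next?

Most likely the mutation affects the third antibody's epitope, directly or through a local structural change. Near-normal binding by the other two argues against global misfolding of the protein on the plate, although E-cadherin has five extracellular domains and they may be reporting on unaffected ones.

1. Repeat with full titrations of all three antibodies, using matched amounts of mutant and wild type. Try threefold dilutions from 10 µg/mL, since saturation could be hiding defects behind those 90% values. A rightward shift suggests weaker affinity, while a lower plateau suggests fewer molecules presenting the epitope.

2. Keep 1 to 2 mM calcium throughout, in Tris- or HEPES-buffered saline without EDTA. A mutant with weakened calcium binding can lose an epitope before wild type does. If you coat directly, try tag capture to reduce distortion on plastic.

3. Before calling the mutant folded, test all three antibodies by flow cytometry on fixed, permeabilized cells, alongside wild type and a tag or linear epitope stain for expression. Solubilized, captured protein can sometimes look more intact than it does in the membrane. If all three drop despite normal expression, suspect a wider folding defect.

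4. Locate the residue on the structure. An exposed side chain in the domain that antibody recognizes suggests a contact, whereas a buried or calcium-binding residue favors local misfolding.

5. If the loss holds and stays selective, test alanine substitutions at a few exposed neighbors. A cluster affecting only the third antibody supports an epitope assignment.

If your real question is whether the mutant works, compare calcium-dependent trypsin protection with wild type, then measure surface expression and aggregation in cadherin-deficient cells. Reduced binding by one antibody does not establish an adhesion defect.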